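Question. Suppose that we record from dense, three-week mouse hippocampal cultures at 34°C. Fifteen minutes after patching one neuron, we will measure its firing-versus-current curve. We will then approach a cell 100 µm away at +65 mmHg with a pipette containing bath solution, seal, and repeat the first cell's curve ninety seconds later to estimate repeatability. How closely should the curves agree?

Model answer. Between the supposed replicates, force is applied to the living network. Steps regarded as neutral can change cells, and the change is then blamed on their nature. Thus Candida mutants unable to make trehalose give misleadingly low colony counts because routine saline dilution kills some, probably by osmotic shock.

Here the overlooked step is the second seal. In rat cortical cultures at room temperature, approach and sealing mechanically initiate a calcium wave, even with bath solution in the pipette. Responding neighbours briefly fire about a quarter more, with no change in input resistance. Warm hippocampal cultures are untested, but we should suspect that some second curves will lie higher, making repeatability look falsely poor.

To find out, watch the first cell during the approach for a depolarisation lasting tens of seconds, and analyse such likely responders separately. Repeat their curves two, five and ten minutes after sealing. A sealing effect should appear early and fade. Meanwhile, use minimal pressure and collect data only ten minutes after the latest approach, or later if recovery proves slower.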